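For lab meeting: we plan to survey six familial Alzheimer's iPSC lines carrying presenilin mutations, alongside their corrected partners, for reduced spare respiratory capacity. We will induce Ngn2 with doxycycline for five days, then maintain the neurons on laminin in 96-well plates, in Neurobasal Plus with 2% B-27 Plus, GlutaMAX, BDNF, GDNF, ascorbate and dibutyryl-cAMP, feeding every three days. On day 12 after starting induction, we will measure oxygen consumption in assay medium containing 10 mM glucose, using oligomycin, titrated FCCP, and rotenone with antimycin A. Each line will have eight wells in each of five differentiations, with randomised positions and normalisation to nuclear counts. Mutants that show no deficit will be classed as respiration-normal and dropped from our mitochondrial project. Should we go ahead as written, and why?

Would I trust a deficit if we found one? Largely, yes. Corrected partners control for background, five differentiations capture batch variation, and randomisation and nuclear counts handle position and cell number. Titrating FCCP guards against a falsely low maximum.

Would I equally trust no deficit? That depends on whether the mutation has had a chance to affect mitochondria. Altered presenilin plausibly acts through calcium handling, APP fragments, impaired lysosomal clearance and oxidative stress, whose effects may take time to accumulate. Day 12 is only 12 − 5 = 7 days after induction ends, when these neurons are still immature.

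Could the medium interrupt that process? It might. B-27 Plus supplies antioxidants, and we add ascorbate, neurotrophins and a cAMP analogue. Raising cAMP can promote both mitochondrial biogenesis and lysosomal acidification, so we could be treating the defect at every feed. Labs have had mixed results, though, on whether antioxidant-rich medium hides the deficit.

Doesn't changing to assay medium solve that? It removes the supplements, but the mitochondria built and protected in their presence remain. Nor does giving both genotypes the same medium help, since a rescue could benefit the mutant more. Replication would simply reproduce the masked result.

Should we go ahead, then? I would run the survey but change the rule for dropping lines, recording negatives as having no deficit detected at day 12 in supplemented medium. My one precaution is to keep sister plates to about day 28 and retest each negative pair after a final week in either full medium or medium with antioxidant-free B-27 and no ascorbate or dibutyryl-cAMP. The nuclear counts will flag selective death. I would drop only lines that still match their partners.

I expect the present conditions to understate some differences. I am unsure whether any line will change class, but confident that a day 12 negative alone cannot justify calling it respiration-normal.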